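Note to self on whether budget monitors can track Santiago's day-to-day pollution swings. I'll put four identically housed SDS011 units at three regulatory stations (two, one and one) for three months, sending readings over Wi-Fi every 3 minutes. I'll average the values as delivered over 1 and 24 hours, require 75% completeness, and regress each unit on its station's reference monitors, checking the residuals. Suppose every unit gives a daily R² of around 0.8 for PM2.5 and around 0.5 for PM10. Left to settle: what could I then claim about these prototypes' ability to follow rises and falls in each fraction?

Following rises and falls requires a sensor to vary in step with the reference, which is what these regressions test, provided the slopes are positive. Cheap units can differ in gain and offset, but neither changes R², and each unit is compared with its own station's monitor. Such differences would matter for comparing raw concentrations between sites. Here, similar results from all four units, including the pair sharing a station, suggest that tracking does not depend on a lucky sensor.

Humidity is another consideration, because the SDS011 measures undried particles, which swell and scatter more light in damp air. This can inflate readings on humid Santiago nights and mornings. However, water uptake that the reference does not register mostly weakens agreement. To manufacture an R² of 0.8, humidity would have to predict daily reference PM2.5 about that well by itself, which is implausible. It more likely explains some of the residual scatter.

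The PM10 result needs a narrower interpretation. The SDS011 detects coarse particles poorly, so its PM10 output largely follows the fine fraction. Since PM2.5 is a substantial part of PM10, that alone could yield an R² near 0.5. The measured agreement would still be real, but it would not demonstrate sensitivity to coarse dust.

The supportable claim is that these prototypes follow day-to-day PM2.5 changes well, accounting for about 80% of the variance (a correlation near 0.9), and follow PM10 only moderately, accounting for about half (a correlation near 0.7). They would be useful indicators of fine-particle swings and rough indicators of PM10, liable to miss dust-driven episodes. This applies to the sites and season tested, while absolute accuracy and hourly performance must be judged from the slopes, errors and hourly regressions.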